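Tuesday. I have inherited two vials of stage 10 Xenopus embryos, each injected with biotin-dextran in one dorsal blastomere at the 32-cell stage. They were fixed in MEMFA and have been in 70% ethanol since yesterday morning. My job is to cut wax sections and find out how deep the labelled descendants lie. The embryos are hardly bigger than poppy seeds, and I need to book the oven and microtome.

My instinct is half an hour of xylene, to avoid brittleness. But yolky embryos reportedly section better with far longer, perhaps because alcohol lingers in yolk and excludes wax. So I will give them an hour each in absolute ethanol and isopropanol, then **12–16 hours in pure xylene overnight**. Tomorrow they get one hour in paraffin at 65°C before embedding. The evidence is only qualitative, so spare siblings go first. If their centres drop out, I will suspect incomplete dehydration, clearing or infiltration before I cut back the xylene.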